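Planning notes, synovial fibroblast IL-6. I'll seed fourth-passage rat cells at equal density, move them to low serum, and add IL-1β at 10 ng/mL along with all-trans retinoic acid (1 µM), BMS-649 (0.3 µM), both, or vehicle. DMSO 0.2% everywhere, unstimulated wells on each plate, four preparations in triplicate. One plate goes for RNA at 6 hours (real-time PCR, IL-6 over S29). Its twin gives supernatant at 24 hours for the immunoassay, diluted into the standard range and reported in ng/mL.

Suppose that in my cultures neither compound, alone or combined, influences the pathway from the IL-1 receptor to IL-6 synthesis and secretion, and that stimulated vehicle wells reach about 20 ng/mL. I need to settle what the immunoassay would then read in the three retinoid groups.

Let's follow the IL-6 from the cell to the plate reader. What we report is output per cell, multiplied by the number of working cells, less any losses, divided by the volume. Our supposition fixes output per cell, so we have the other terms to check.

We start with equal cell numbers, but could retinoid plus IL-1β kill some? That would lower the ng/mL, while IL-6 over S29 in the survivors looked normal. To fall from 20 to 15 ng/mL, though, we would need to lose about a quarter of the cells at the outset, or roughly half if they died steadily through the day. Synovial fibroblasts are hardy, IL-1β activates them, and these are ordinary retinoid concentrations, so that much death is unlikely. Slowed division matters little too, because cells in low serum barely multiply in 24 hours. The DMSO is matched throughout.

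Next, the IL-6 enters the medium. A little stays in the secretory pathway, and some sticks to plastic, is taken up by receptors or is cut by proteases. Could retinoids shift those losses? They can alter protease expression, but IL-6 is fairly stable in culture medium, and uptake is small against a pool of 20 ng/mL. Even a sizeable change in a minor loss would barely move the total.

Finally, we draw off the supernatant and dilute it, probably tens of times. The retinoids come along at nanomolar levels, with no plausible way to block the antibodies or add appreciable colour after washing. Multiplying by the dilution factor returns the original concentration.

So we should expect about 20 ng/mL with retinoic acid, with BMS-649 and with both, matching stimulated vehicle within ordinary scatter. Unstimulated wells should stay far lower, and a substantial, reproducible drop with retinoid would argue against our supposition.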